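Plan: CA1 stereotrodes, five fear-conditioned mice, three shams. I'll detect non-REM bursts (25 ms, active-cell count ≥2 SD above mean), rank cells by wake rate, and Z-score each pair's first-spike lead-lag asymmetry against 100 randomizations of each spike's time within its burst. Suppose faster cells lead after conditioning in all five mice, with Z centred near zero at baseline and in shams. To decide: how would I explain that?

The first thing to consider is that a faster cell gets more chances to fire first. With three spikes against one, it leads three quarters of the time even with random timing. That would badly bias a raw asymmetry, but your randomization keeps each cell's spike count in each burst, so the same advantage is in the null and is subtracted. This holds even if conditioning changes firing rates, and the near-zero baseline and sham scores show the correction working.

The randomization does have a side effect, because it breaks up complex-spike clusters. Scattering three tightly grouped spikes tends to move the first one earlier, so a cell that fires in clusters can look late against its null. To produce your result, conditioning would have to increase clustering preferentially in slower cells, or reduce it in faster ones, in all five mice. Clustering is already common in CA1 and produces no net bias at baseline, so this is the less likely explanation. Repeating the analysis with each cluster collapsed to one event would check it cheaply.

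Shock and handling could also move the stereotrodes, and the shams would not share any jolting from the shock. However, lost or misassigned spikes would have to fall systematically early or late within bursts according to wake rate. Ordinary drift mostly changes counts, which the null absorbs, so I would dismiss this if waveforms and isolation remain stable.

I would explain the result as a real, conditioning-associated change in spike order during non-REM bursts: cells that fire faster in wake are recruited earlier than slower cells, beyond what their spike counts predict. A plausible mechanism is that learning alters excitability or synaptic drive so that these cells reach threshold sooner as a burst builds. That mechanism, and any role in consolidating the fear memory, would remain hypotheses.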